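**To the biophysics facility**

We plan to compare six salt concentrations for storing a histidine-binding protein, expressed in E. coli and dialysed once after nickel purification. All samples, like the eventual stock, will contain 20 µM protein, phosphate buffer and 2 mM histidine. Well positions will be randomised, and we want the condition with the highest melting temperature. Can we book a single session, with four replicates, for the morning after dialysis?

**Reply**

Uneven heating across the plate is the usual concern, but randomising the wells keeps it from systematically favouring one condition.

Your protein does come from cells that make its ligand, and a hidden supply shrinks any comparison between adding a substance and withholding it. Snail ganglia, for example, barely respond to extra nitric oxide, probably because their own already saturates the response. Likewise, a binding protein can give no thermal shift with its true ligand until exhaustively dialysed, probably because it arrives loaded.

That error needs a supposedly ligand-free reference, and you have none. Yours may well retain histidine, but one molecule per protein would add only 1% to what you supply, equally in every well. The loaded form is also the one you intend to store.

Book that morning, keep the single dialysis, and rank the six conditions by the mean of their four melting temperatures.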